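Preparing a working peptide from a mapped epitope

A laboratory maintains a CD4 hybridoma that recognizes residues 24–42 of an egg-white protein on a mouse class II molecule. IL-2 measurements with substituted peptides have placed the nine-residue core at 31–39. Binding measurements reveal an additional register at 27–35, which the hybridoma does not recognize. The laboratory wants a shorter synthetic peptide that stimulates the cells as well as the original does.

For a core beginning at residue n, begin the peptide at n − 4 and leave both flank and core native. Here the choice is 27–42.

Beginning at 29 seems sufficient because the conserved backbone hydrogen bonds at P-2 and P-1 survive. However, more distant native residues can increase potency severalfold, possibly by stabilizing binding, and glycine spacers replace them only partly. Residue 27 is therefore retained although it is the alternative register's P1. Its removal is justified when testing shows a benefit or the application demands one register.

Because this rule derives from one allele and largely one epitope, it requires verification. The parent is assayed alongside peptides beginning at 27, 28 and 29, with the C-terminus and terminal chemistry fixed. A control bearing glycines at 27 and 28 separates the contributions of length and side chains. Each titration is fitted to response = baseline + (maximum − baseline) × dose / (EC50 + dose). A truncation is acceptable only if it reproducibly preserves both EC50 and maximum.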